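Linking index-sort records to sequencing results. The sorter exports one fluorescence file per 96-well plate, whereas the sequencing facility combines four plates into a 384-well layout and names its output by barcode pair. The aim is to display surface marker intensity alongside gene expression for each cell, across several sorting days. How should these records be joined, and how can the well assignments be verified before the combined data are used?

Build one mapping table with a row per well, using a unique source plate ID plus well position as the key. Obtain the facility's barcode-to-well sheet and its record of which plate occupied each quadrant. Join barcode pair to 384-well position, then to source plate and well, then to fluorescence. Include the library plate ID because barcodes get reused, and standardise well names so A1 matches A01.

Confirm the layout explicitly. Usually plates are interleaved, with their A1 wells landing at A1, A2, B1 and B2, but quadrant order varies and some facilities use blocks. Script the joins to reject duplicate keys and report unmatched records. Never rely on row order, since index files may omit wells.

To verify assignments, check that known empty wells have very few reads, then compare well-expressed markers with their transcripts, such as CD8 with Cd8a, plate by plate. Dropout makes agreement imperfect, but the intended mapping should beat swapped quadrants, a 180-degree rotation and shuffled wells. Sex-specific genes help where samples differ. Leave unresolved plates out of the combined display, and give future plates unique, asymmetric patterns of empty wells.

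For plotting, use compensated fluorescence with a consistent logicle or arcsinh transform. Inspect each day separately, and pool intensities only if beads or a shared reference sample show they are comparable or let you align them.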